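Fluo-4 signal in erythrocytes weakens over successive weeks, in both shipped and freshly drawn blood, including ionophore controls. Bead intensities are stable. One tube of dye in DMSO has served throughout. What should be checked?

Check the dye stock first. DMSO absorbs water each time the tube is opened, hydrolyzing Fluo-4 AM so that less enters the cells. Stable beads argue against the instrument, and fading in fresh blood argues against shipping.

Split one fresh sample and load it with the old stock or a new vial dissolved in newly opened anhydrous DMSO, each with and without ionophore. If the new dye restores the signal, discard the old. Store the replacement at 1 mM in single-use aliquots at -20 °C, dark and desiccated, warming them before opening and diluting just before use.

If both are dim, try fresh ionophore and fresh buffer, confirming pH 7.4 and 1 to 2 mM calcium. Failing ionophore alone would leave resting signals unchanged. Next, look for drift in loading conditions, particularly more cells per tube, a cooler incubation, or residual plasma, which can cleave the dye outside the cells. A useful reference condition is 5 µM for an hour at 37 °C with washed cells at 0.2% hematocrit.

For data already collected, compare samples only within a run. Normalizing to ionophore may not rescue comparisons between weeks, because resting signals sit close to background.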